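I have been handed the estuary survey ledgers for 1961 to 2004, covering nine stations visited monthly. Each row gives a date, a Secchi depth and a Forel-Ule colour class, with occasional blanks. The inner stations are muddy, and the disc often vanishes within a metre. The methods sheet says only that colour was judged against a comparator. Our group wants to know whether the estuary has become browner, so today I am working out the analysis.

The colour scale is really two sets, Forel for blue to green (1-11) and Ule for yellowish to brown (12-21). A crew carrying only Forel would log brown water as 11 or less, or leave a blank. Those numbers would pass my range check, and the arrival of Ule would look like browning. I must settle this before screening outliers, which could remove the few correct early readings.

First, I will check whether Ule was numbered separately, then set values outside 1-21 to missing.

Second, I will plot class counts by year, pooling stations that shared equipment, and tabulate each year's maximum and its shares of blanks, 11s and readings of 12 or more.

Third, I will repeat that for Secchi depths of 2 m or less. This cutoff is only a guide, so I will adjust it to where Ule classes are common in known full-scale years.

Fourth comes the deciding step. Each year's expected Ule count is n × p, where n counts its turbid samples and p is the share of comparable samples reaching 12 in full-scale years. Almost none where many are expected means probable capping, whatever the methods sheet omits. Excess 11s or blanks strengthen the case, though green blooms can be turbid without reaching 12.

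Fifth, I will find when high classes become consistent, since an isolated early appearance could reflect occasional use.

Sixth, I will test the trend from then onwards, excluding capped periods whole. Dropping only their turbid rows would bias them towards clear water. If high classes occur throughout, every year stays. If too little remains, I will analyse Secchi depth, remembering that whole-metre readings can hide change in muddy water.

This approach rests on inference from one coastal programme, with the bias unmeasured, so I will compare periods at matched Secchi depth, station and season. A ceiling lifting everywhere at once with unchanged transparency points to equipment. I will report how exclusion changes the trend.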